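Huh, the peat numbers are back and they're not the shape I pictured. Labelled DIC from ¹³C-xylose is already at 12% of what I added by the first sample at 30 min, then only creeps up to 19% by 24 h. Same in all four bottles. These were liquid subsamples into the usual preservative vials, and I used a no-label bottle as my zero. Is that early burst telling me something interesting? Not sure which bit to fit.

I suspect the burst happened in the vials, which a no-label zero can't reveal. The possibilities, likeliest first, are:

- Microbes kept respiring xylose after sampling. Even mercuric chloride can fail, and peat can bind metal preservatives. Filter at 0.2 µm immediately, or acidify in a sealed vial and promptly transfer the headspace.
- The stock contains labelled DIC, or the analysis oxidises xylose. Test stock in preservative alone, and replace it or measure by headspace if positive.
- Uptake really was fast, followed by slow biomass turnover. Sampling at 2, 5, 10 and 20 minutes would resolve that.

The quickest check is to add label to already preserved peat water and store it as usual. Any excess ¹³C in the DIC is artefact. Hold off fitting until then, because even the slow rise is unreliable if the vials stayed alive.

Next time, immediately freeze an unpoisoned aliquot at every time point, including a labelled zero, and measure the remaining labelled xylose. Reject vials with clearly more labelled DIC than xylose loss can explain, though small failures can still pass.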